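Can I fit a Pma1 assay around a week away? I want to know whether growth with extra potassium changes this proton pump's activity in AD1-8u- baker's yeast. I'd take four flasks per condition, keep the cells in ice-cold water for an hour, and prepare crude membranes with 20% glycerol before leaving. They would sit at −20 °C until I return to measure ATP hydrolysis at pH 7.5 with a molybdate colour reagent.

Grow the cultures after your trip. Starving AD1-8u- cells that way and then keeping their crude membranes at −20 °C wipes out measurable Pma1 activity at pH 7.5 in four days or less, and glycerol doesn't save it. You could easily conclude that potassium does nothing when neither group has any signal left. A different strain or freezer temperature would need its own test against fresh, unstarved material. For your eight flasks, drop the hour in water, go directly from harvest to membranes, and run the assay that day on unfrozen samples.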